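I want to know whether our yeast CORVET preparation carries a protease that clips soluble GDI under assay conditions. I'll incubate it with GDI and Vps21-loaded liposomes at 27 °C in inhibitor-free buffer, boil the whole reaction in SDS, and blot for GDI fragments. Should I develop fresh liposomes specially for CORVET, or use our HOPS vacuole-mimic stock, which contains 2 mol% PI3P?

**Best answer:** Most people would worry about losing fragments during fractionation, but you are loading everything.

What catches my eye is an input strength inherited from another target, since anything with a higher threshold can then appear unresponsive. Filaments chosen for a rat's paw, for instance, often stop short of the force that makes a feeding rat withdraw its chin. Likewise, CORVET may barely tether your stock, because it needs about 10 mol% PI3P in a full dilinoleoyl background.

For that to mislead you, though, your conclusion would have to rest on tethering. A contaminating protease can meet soluble GDI whether the liposomes cluster or not, and the fragments reach your gel either way.

Use the HOPS stock. Take samples at the start and end, run a reaction without the CORVET preparation alongside, and look for fragments that accumulate only when it is present.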